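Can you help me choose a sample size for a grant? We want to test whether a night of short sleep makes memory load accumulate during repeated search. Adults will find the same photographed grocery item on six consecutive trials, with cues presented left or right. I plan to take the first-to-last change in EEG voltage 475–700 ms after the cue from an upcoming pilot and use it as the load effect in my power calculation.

Powering on that window treats greater positivity as greater load, which could size your study for the wrong quantity. In adults repeating a photograph search, this generally negative voltage rises while response times, errors and contralateral delay activity (CDA), the storage index, decline.

In the pilot, review polarity and topography, keep N2, N400 and late scores apart, and list the rise as a secondary voltage outcome. Estimate variability in response time, accuracy and CDA (PO7/8 and P7/8, 300–1000 ms). Then recruit enough people to detect the smallest worthwhile sleep-by-repetition interaction in those measures.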